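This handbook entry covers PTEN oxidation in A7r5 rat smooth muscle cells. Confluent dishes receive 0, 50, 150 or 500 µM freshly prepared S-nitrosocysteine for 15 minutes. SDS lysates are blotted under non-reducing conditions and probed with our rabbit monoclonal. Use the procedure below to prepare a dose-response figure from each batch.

1. Remove excess alkylator, then incubate separate aliquots with vehicle, 20 mM ascorbate or 20 mM DTT (30 minutes, 25°C, dark) to test reversibility.
2. Block thiols with 100 mM maleimide in non-reducing sample buffer, and blot together.
3. Report 100 × (1 − R_dose/R_untreated), where R is the vehicle lane's reduced band over total-protein stain. Oxidized PTEN can go undetected, so within-lane ratios underestimate it.
4. Look for recovery with DTT but not validated ascorbate, which supports a disulfide. Repeat for each new antibody, since the evidence covers only one.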